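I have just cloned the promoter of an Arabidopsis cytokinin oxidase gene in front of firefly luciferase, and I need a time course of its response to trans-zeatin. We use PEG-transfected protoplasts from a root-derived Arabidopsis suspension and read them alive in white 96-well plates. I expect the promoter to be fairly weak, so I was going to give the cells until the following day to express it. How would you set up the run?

I would begin reading about six hours after transfection. Waiting until tomorrow buys extra light, but much of it is hormone-independent. A modest response can vanish against that background, probably because old luciferase outweighs new, while the chromosomal targets respond as usual.

Aim for this timetable:

- At 09:00, complete the washes and rest the protoplasts at roughly 25°C.
- At 15:00, share each transfection among four or more wells per condition. Add D-luciferin to 200 µM and start 5-minute reads.
- At 16:00, check that the paired wells match, add trans-zeatin to 1 µM or mock, and restart promptly. Let the reader run for up to 10 hours.

Integrate from 16:00 onward, and give both treated divided by mock and treated minus mock.

Your weak promoter may prefer eight hours, and the timing has not been shown to transfer between cultures. In your first trial, therefore, include rests of 4, 6 and 8 hours plus overnight. Judge them by the treated-to-mock gap compared with well-to-well variation, since the brightest condition may be the least informative.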